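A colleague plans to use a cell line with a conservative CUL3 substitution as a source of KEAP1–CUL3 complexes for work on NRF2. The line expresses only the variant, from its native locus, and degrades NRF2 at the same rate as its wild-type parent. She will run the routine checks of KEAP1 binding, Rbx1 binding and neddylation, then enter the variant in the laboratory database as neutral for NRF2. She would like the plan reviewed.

The plan is sound. A neutral call is risky when it rests entirely on partner binding and neddylation, because those assays do not follow the substrate. CUL3 E358Q, for example, looks normal by those measures in cultured cells while failing to reduce the SPOP substrate EWS–FLI1. When a substrate's fate is unknown, its abundance and its binding to the adaptor need to be compared under variant and wild-type cullin.

Here the fate of NRF2 is already known. It turns over normally in cells whose only CUL3 is the variant, made at native levels. There is no wild-type copy to do the work and no overexpression to compensate for a weak enzyme. Any limiting fault in catching NRF2 or attaching ubiquitin to it would have slowed its removal. A cullin titration, a substrate pulldown or a depletion experiment would therefore add nothing needed for this entry, which properly names NRF2 alone.

She should run her routine checks on the complexes and record the variant as neutral for NRF2.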